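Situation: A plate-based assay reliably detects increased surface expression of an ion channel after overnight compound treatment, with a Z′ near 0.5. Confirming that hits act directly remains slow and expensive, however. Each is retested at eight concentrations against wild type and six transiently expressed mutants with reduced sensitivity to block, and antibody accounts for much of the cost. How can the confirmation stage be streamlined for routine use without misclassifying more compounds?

I'd drop the six-mutant panel from routine confirmation unless it has been validated against binding. Reduced block doesn't establish loss of the interaction that increases expression, so the panel may already be rejecting direct binders.

1. Reanalyse existing data to see which mutants change any decisions. Keep one or two that express well, lose the response to independently confirmed binders, and still respond to an indirect enhancer. If your channel is Nav1.5, try Y1767A first, since it removes mexiletine's overnight enhancement whereas the classic block mutant F1760A doesn't. It could also alter folding, and your compounds may use other contacts, so apply the same checks. If none qualifies, replace them with a binding assay.
2. Run the eight-point curve on wild type first, then remove toxic compounds and those that raise an unrelated surface protein.
3. Test survivors on the retained mutants at two or three concentrations, around the wild-type EC50 and EC80, since saturation hides shifts. Keep replicates, as a Z′ of 0.5 leaves little margin, and give borderline compounds full curves.
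4. Use stable pools or frozen, batch-transfected cells to reduce variability, normalising each construct to its own vehicle.
5. Titrate the antibody and reduce staining volume, ideally in 384-well plates. For sustained use, an extracellular HiBiT tag eliminates antibody, provided trafficking is unchanged.
6. Confirm binding for one or two representatives per series by radioligand competition, thermal stabilisation or photoaffinity labelling.

Two mutants at three concentrations cut 56 conditions to 14. Before switching, test the reduced scheme blind on previous compounds, then keep auditing about 10% of rejects.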